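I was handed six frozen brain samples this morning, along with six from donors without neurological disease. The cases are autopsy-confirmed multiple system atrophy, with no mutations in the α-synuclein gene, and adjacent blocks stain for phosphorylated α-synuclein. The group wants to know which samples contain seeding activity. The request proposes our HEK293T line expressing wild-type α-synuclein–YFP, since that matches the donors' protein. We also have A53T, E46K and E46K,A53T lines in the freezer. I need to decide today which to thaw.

When does a matching reporter let me down? The case I know is E46K fibrils passaged in mice. Those brains can be full of inclusions yet leave an E46K reporter at background, possibly because the aggregates grow too slowly to persist in cells that divide daily. That explanation is untested, but for such material I would thaw full-length E46K,A53T, with E46K for compatibility and A53T for speed.

My samples are multiple system atrophy, though. These seeds propagate in dividing cells with wild-type or A53T reporters, and E46K blocks them. The double mutant would introduce the very mutation I need to avoid. The proposed wild-type line is right, and I will run it as usual.

1. I will prepare case and control extracts identically and apply equal amounts to replicate wells of the wild-type line.

2. I will include brain with independently confirmed multiple system atrophy aggregates as the positive control. Recombinant fibrils alone would not show that the cells respond to seeds from tissue.

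3. After about four days, I will image the wells and divide total aggregate fluorescence by cell count.

4. I will compare each case with the control brains in this same line. Baselines differ severalfold between reporters, so I cannot borrow a cutoff from another one.

5. If a case is negative, I will review its phosphorylated α-synuclein staining and blot the sampled piece for insoluble total α-synuclein. That will help me tell a piece with little pathology from aggregates that the cells missed.

These donors received no injected fibrils, so there is no leftover inoculum to calculate. I can report samples that rise clearly and reproducibly above the controls as having seeding activity. I am thawing the wild-type cells this afternoon.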